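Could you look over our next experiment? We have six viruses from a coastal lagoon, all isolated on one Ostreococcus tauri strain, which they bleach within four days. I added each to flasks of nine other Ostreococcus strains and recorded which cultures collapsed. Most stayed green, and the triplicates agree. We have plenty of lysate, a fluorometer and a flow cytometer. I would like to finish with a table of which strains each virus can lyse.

Test every pair in soft agarose as well as liquid. A strain that stays green in a flask can still clear on a plate, and occasionally the reverse happens. On less susceptible hosts, liquid may miss something like half of the plate positives, though the evidence is narrow. Neither triplicate flasks nor your highly susceptible isolation host will warn you.

Run both formats with the same lysates, starter cultures, light and temperature.

1. Embed exponentially growing cells in 0.15% agarose and spot 3 µl of lysate in duplicate. On day seven, score clearing as strong, small or turbid, or absent.
2. Start flasks at about 10^6 cells and 10^7 particles per ml. Follow infected/control chlorophyll fluorescence for fifteen days, watching for slow lysis or regrowth.
3. Count particles in every culture and calculate ln(final/initial). Confirm increases by titration on the isolation host against a cell-free control.
4. Repeat disagreements with diluted lysate, since discrete plaques at high dilution indicate propagation.

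Give plate lysis, liquid lysis and virus production separate columns. Label reproducible disagreements "assay-dependent" and double negatives "no detected lysis".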